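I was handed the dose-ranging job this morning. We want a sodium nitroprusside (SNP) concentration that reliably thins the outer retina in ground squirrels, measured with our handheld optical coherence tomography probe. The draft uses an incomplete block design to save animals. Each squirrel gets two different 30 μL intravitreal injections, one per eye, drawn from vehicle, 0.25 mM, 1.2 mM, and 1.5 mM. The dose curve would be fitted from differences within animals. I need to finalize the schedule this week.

Blocking by animal works only if each injection acts on its own eye. At the upper two concentrations, SNP can injure the opposite retina too. A vehicle eye paired with 1.5 mM could thin and make that dose look weak. A 0.25 mM eye, which I would expect to stay healthy, could be damaged by its partner's dose. Fitting within-animal differences would cancel shared injury even if I adjusted for baseline first. I therefore have to assign doses to whole animals.

1. I will randomize squirrels to one concentration or to no SNP, balancing age and season. Dosed animals get SNP on one side and vehicle on the other. Controls get the same volume of vehicle on both sides. I need enough animals to allow for some that never respond.

2. I will scan both eyes beforehand and on days 1, 3, 7, 14, and 21. Early distortion confuses thickness readings, so only day 14 onward goes into the curve.

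3. I will collect volumes and register several sites to the baseline images. Since a handheld line scan could easily miss a patch, I will also map lesion extent and outer band integrity.

4. For each eye, I will compute loss as 1 − later thickness/its own baseline thickness. Each point on the curve will be the mean loss in eyes given that dose minus the mean loss in controls. A control's two eyes get averaged into one value.

5. I will build a second curve the same way for the dosed animals' vehicle eyes. Someone masked to allocation will grade the scans and count affected eyes.

Could I just leave the second eye uninjected? That is untested, so I cannot assume it stays healthy. The evidence for opposite-eye injury is slim and its mechanism is unknown, which also rules out a correction factor. My second curve will show how much it matters in our colony.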